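Whatever shines in a target's detection channel gets credited to the target. Today's reading gave me two examples.

Some tumor probes are meant to stay dark until an enzyme activates them. Intact probe glows anyway, so on unwashed tissue it passes for activation, and healthy areas look more like tumor.

Resilin, the elastic protein of jumping insects, fluoresces blue, but so does the surrounding cuticle. Counting blue regions tends to exaggerate it, whereas a stain gives it a separate colour. Both measurements overlook a second emitter.

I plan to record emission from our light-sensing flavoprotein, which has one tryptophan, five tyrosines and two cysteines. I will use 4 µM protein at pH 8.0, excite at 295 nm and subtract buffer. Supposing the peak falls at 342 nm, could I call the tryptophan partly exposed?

I too would be assigning a whole band to one source, and a blank cannot remove emitters that it lacks. My equivalent of cuticle is tyrosine, which in some proteins ionizes near pH 8. Tyrosinate emits at 340-345 nm, so it could make a buried tryptophan look partly exposed. The evidence for that assignment is thin, but I couldn't dismiss it.

Excitation at 295 nm excludes only neutral tyrosine. Before interpreting the peak, I will measure a tryptophan-free variant at matched concentration, pH and settings. If it is dark, my reading stands. If it emits, I will put 7-azatryptophan at the site, excite at 310 nm and detect near 380 nm, checking that unlabelled protein gives no band.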